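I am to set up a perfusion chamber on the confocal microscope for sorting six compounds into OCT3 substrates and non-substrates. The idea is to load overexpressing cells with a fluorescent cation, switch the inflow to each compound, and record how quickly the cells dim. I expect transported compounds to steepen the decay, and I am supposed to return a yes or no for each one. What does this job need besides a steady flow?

I need to allow for a substrate keeping the cells bright. Sumatriptan roughly doubles dobutamine retention in OCT1-overexpressing HEK293 cells, probably by inhibiting export through the transporter. My transporter and dye differ, so I should check.

I'll record decay with and without each compound in expressing and empty-vector cells loaded to similar brightness, normalise to time zero, and divide treated by buffer. Faster, OCT3-dependent release earns a yes. Unchanged or slower release leaves the question open, so I'll measure those compounds' own uptake in both lines before writing any no.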